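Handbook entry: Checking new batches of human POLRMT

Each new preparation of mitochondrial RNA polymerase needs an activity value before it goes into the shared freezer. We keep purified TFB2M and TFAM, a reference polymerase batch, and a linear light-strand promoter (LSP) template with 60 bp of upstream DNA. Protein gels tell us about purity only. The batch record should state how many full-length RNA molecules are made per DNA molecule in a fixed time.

1. **Prime with the RNA trinucleotide matching +1 to +3, radiolabeled on its 5′ phosphate.** Each primed transcript then carries one label. This trimer consists of three identical bases and looks likely to slip, but it extends efficiently and specifically to full length.

2. **Accept neither of the obvious substitutes.** The dinucleotide slips when given the repeated nucleotide, and can add the +4 nucleotide too early to form a dead end. The +2 to +4 trimer looks better anchored by its different last base, but it is that same dead-end molecule and primes poorly. Either could make a good batch look weak.

3. **Run two single-nucleotide controls.** The repeated nucleotide alone should give no ladder, since a ladder means slippage. The +4 nucleotide alone should efficiently add one base. Evidence for the primer ranking is qualitative, so confirm it with your reagents.

4. **Confirm run-off length with all four unlabeled NTPs.** Use denaturing PAGE. Adding one base does not prove that a primer can go further.

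5. **Start with about 100 nM template and 1 µM each of POLRMT and TFB2M.** Raise the primer until yield levels off, keeping it in excess over product so that it does not limit the result.

6. **Titrate TFAM around 300 nM.** Too much inhibits, and the optimum may differ on our template.

7. **Stop reactions while product is still rising linearly.** This usually means 5–15 minutes. Later samples can hide differences between batches.

8. **Keep unextended primer on the gel.** It belongs in the denominator: run-off concentration = total primer concentration × run-off counts ÷ total lane counts. Unprimed RNA is not counted.

9. **Divide by template concentration and record the value.** Expect roughly 5–10 transcripts per template from activated LSP. Run the reference batch alongside to distinguish weak enzyme from a faulty assay.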